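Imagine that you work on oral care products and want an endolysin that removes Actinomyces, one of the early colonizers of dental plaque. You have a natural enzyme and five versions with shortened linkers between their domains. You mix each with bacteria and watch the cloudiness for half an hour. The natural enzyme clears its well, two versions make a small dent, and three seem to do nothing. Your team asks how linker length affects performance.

What have you actually learned about those last three? Only that they did not clear the well in half an hour. Lysis often follows a reversed S, and a handicapped enzyme can spend more than an hour on the top shelf before plunging. It may end up killing about as many cells as the natural one. Perhaps the wall must collect enough cuts before it gives way, though that explanation is not established.

So, above all, leave the reader running. Give it three hours at minimum, and more if the curves have not settled. That number comes from slim evidence, and your enzymes may need less, but you find that out by watching the slowest one finish.

Set your cells to an optical density of about 0.6. Match the enzyme concentrations, because dilution alone stretches the wait. Read once a minute, faster at the start if you would miss the quickest drop, and give a short shake every five minutes. Run cells without enzyme in each buffer throughout. If the enzyme relies on cysteine, duplicate the wells with 10 mM dithiothreitol, but do not take rescue as proof of oxidation.

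Now correct for the fading of your controls and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the top shelf, A2 is the floor, t0 is the time halfway down, and τ describes how spread out the drop is. Take two numbers to your team for every enzyme, including the natural one. How long did it wait? That is t0 − 2τ. How fast did it go at its best? That is (A1 − A2)/(4τ). An early slope muddles the two.

If there is no shelf, measure the steepest slope and say that the lag is unresolved. If there is no floor, distrust the fit. If nothing happens, state the time and dose you tried.

Last, look back at the raw curves, since correction can make the floors appear different, and count colonies against same-age controls at roughly one and three hours. You need both counts, because the late one alone would hide the delay.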